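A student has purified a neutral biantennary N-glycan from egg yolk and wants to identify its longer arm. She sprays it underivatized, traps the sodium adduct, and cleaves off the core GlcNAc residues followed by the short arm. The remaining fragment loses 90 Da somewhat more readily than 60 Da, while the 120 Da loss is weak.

**Does the leading 90 Da loss establish a longer 3-arm?**

No. A 1→3 assignment requires that loss to be at least five times each of the other two.

**Must the sample then be a mixture?**

No. Pure 1→6 material gives 60:90:120 losses around 4:6:1 when the 3-arm comes off last, although its ordinary pattern is 5:3.5:1.

**What should she do next?**

She should start again from the intact glycan and remove the core last. A shift to roughly 5:3.5:1 supports a longer 6-arm. These ratios have had little testing, so she should also run a known standard.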